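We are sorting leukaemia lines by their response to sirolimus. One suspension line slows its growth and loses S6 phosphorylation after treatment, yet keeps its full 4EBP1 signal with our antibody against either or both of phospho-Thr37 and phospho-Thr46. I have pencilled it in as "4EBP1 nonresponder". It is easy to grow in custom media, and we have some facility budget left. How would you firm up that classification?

Hold off on the label. Your antibody sums two populations, and sirolimus could be turning doubly phosphorylated protein into singly phosphorylated protein that it still detects. How often this hides a response is not established, so measure each population in your line.

Label cultures by SILAC, treating heavy Lys8/Arg10 cells with drug and light cells with solvent. Combine equal protein amounts. Denature, reduce, alkylate and digest 200 µg with an enzyme that retains both sites within an intact epitope, then desalt.

Pull down the peptides overnight at 4°C on beads bearing the antibody you already use. Wash, elute with CHCA matrix and acquire MALDI spectra. The two states lie 79.97 Da apart, each with a heavy partner shifted by 8 Da per lysine plus 10 Da per arginine. Verify them by MS/MS.

Work out heavy/light for each state without ever summing them, and normalise to an unmodified 4EBP1 peptide captured separately. If the double form drops, and the effect survives replicate captures and a label swap, reclassify the line as responsive.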